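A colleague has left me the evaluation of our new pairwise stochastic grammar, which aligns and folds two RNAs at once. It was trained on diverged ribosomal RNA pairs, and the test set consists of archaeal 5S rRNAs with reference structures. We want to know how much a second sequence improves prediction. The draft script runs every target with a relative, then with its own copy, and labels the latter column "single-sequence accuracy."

A sequence matches its own copy in loops just as perfectly as in stems. If training taught our grammar that conserved positions tend to pair, it will overpair these duplicates. That column could match true single-sequence sensitivity yet sit up to about ten points lower in positive predictive value (PPV), exaggerating the benefit of a relative.

So I need a real baseline, which is the parent single-sequence grammar trained on the same structures. I'll fold each target alone, with itself, and with a homolog at 55–80% identity, scoring just the target.

For each condition, I'll report sensitivity as correct over reference pairs and PPV as correct over predicted pairs. Their ratio, sensitivity/PPV, counts predictions per reference pair. A higher ratio with flat sensitivity would mean overcalling, whereas a big sensitivity loss would send me looking for bugs.

The evidence for this effect is narrow, and the explanation is unproven. I'll therefore also compute P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)] from our emissions. A value above one suggests that identity encourages pairing, though transitions matter too.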